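Add a glucocorticoid to week-old cultures of rat insulin-producing cells, see no division, and you might declare the drug inactive. Yet the same drug works if started in the first three days. For unknown reasons, time in serum-free medium can remove the response while leaving the cells alive.

The general point is that a response belongs to cells with a particular history, and may not transfer to cells with another.

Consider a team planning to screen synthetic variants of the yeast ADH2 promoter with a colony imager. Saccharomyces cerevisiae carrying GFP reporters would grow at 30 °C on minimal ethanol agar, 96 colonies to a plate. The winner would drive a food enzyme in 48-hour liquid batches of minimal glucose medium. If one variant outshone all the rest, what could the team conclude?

It would have found a good promoter for colonies raised on ethanol. Those colonies correspond to the freshly plated rat cells, and ethanol to the drug. The production yeast correspond to the older cultures, because they turn to ethanol only after exhausting their glucose. The screen could thus overrate its winner and discard better candidates.

For ordinary ADH2, strength on ethanol does not predict strength after this transition, the diauxic shift. Expression is roughly thirtyfold lower, possibly because the cells are by then making little protein. Whether the variants share that weakness needs testing. The drug can simply be given earlier, but here the remedy is to choose within the real process. The team should follow its finalists through a glucose batch beside SSA1 and HXT7, which rise across the shift and peak near 48 and 24 hours. For a two-day harvest, SSA1 is the one to beat.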